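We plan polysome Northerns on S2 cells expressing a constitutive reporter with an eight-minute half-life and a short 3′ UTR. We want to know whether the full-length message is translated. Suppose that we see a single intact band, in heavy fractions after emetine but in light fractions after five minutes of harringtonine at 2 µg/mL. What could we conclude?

Your unstable RNA is being continually renewed, which keeps intact molecules far more prominent than their breakdown products. That misleads people searching for ribosome-bound decay fragments, and is why they stop transcription for about one half-life before adding emetine.

Your question, however, concerns the intact molecules themselves. Fragments may well be going unseen, but they cannot change where the full-length band sediments. Harringtonine stalls newly initiating ribosomes while those already elongating run off, so the shift would show that the heavy sedimentation depends on active translation. You could conclude that the full-length reporter is translated. Run both treatments as planned, with transcription left on.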